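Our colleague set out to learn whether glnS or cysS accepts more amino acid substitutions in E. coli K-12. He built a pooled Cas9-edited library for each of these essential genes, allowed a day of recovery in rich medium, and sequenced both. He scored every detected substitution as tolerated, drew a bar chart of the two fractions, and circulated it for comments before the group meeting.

The chart cannot yet support a ranking. Lethal variants can linger beyond recovery, and if one gene clears them more slowly, its bar will be more inflated. He should passage both libraries for about 15 further generations, keeping OD600 at or below 0.5 and transferring roughly 1,000 edited cells per variant. Samples at 0, 5, 10 and 15 generations, sequenced to comparable depth, will show whether the fraction below about ten reads has stopped rising. He should redraw the bars at one endpoint where both curves have settled, growing longer if needed.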